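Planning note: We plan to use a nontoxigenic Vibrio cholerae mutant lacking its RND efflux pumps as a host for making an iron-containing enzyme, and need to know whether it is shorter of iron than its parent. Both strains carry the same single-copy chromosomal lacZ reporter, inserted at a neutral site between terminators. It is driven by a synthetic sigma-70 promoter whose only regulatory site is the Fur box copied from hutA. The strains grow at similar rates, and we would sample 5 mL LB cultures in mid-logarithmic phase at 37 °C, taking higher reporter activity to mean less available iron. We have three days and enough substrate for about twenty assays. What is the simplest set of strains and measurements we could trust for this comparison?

The obvious experiment compares the two strains in LB and attributes any difference to iron. Several objections fall away. The synthetic promoter avoids the other regulation of native hutA, the terminators block read-through, and single-copy insertion with similar growth rates makes differences in gene dosage or dilution unlikely.

Efflux loss could alter substrate entry or detergent sensitivity, but assaying fully lysed cells removes that concern. Trapped siderophore could make iron less available without lowering total iron, but availability is what matters for the enzyme, so that would be a real result.

What remains unmeasured is whether the reporter has the same working range in both strains. LB is fairly rich in iron, so both promoters might be almost fully repressed, with any native LacZ activity masking a modest difference. Alternatively, the mutant might make more enzyme for reasons unrelated to Fur. Rebuilding the reporter without its Fur box would strain the three days, whereas adding and withholding iron tests both possibilities in the existing strains.

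The plan is therefore to grow three independent cultures of each strain and split each into plain LB, LB with about 40 µM fresh ferrous sulfate, and LB with about 150 µM dipyridyl. Allow several doublings, harvest at matched density, and measure initial rates in lysates per unit protein. Two strains × three cultures × three conditions gives 18 assays, leaving two for blanks. Because the mutant may be more sensitive to dipyridyl, first check by turbidity that both strains still grow at that dose.

Higher mutant activity in plain LB that disappears with added iron would indicate less available iron. A similar fold difference in all three conditions would suggest a general expression effect, while equal activity with clear induction by chelator would argue against a substantial shortage. An interpretable result is likely, although its direction is uncertain and enzyme overproduction could change it.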